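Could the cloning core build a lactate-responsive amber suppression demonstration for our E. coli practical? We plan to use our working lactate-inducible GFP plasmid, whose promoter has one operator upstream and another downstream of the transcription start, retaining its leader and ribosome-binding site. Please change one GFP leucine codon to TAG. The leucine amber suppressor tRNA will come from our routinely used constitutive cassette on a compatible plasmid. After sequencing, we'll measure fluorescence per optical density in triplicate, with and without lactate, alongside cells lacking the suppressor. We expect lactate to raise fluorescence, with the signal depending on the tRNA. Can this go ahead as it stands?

Starting with transcription, the downstream operator means that some operator sequence ends up at the front of the RNA. That could matter if this promoter were driving the tRNA, whose precursor has to fold and be trimmed correctly. Here it drives the GFP message with the same leader and ribosome-binding site that already work, and a single codon change should leave lactate regulation intact.

The tRNA comes from your established constitutive cassette on a compatible plasmid, so its processing and charging should be as usual, with or without lactate. At the new TAG, ribosomes will either terminate or accept the suppressor. Termination will cost some brightness, but readthrough puts leucine back where leucine was, giving the original protein. The truncated product should be dark, since GFP needs essentially its whole barrel, and only a stop in the dispensable tail would escape that.

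Could there be signal without your tRNA? Natural amber readthrough is generally low. A host carrying its own suppressor, such as supE, could add background, but your cells lacking the cassette would show this directly, and a host you routinely use for suppression is unlikely to surprise you. Lactate may also alter growth, which dividing by optical density handles well enough for a practical, especially as induction already works with this plasmid.

Yes, this can go ahead as it stands. I'm fairly confident you will see the strongest fluorescence with both lactate and suppressor, probably below that of the parent GFP, with some promoter leak when lactate is absent and little signal without the tRNA.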